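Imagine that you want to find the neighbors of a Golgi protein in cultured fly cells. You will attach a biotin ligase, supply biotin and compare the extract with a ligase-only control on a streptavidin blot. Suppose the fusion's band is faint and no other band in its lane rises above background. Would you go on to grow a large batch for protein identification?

Your instinct is probably to stop and check the construct, and you are right.

There is a circumstance in which a faint bait deserves your trust. In centrosomes isolated from Dictyostelium, γ-tubulin fused to BirA* shows little label itself, yet labels the neighboring scaffold CDK5RAP2 strongly. When a fusion is in the right place and its neighbors light up, those neighbors tell you that the enzyme works.

Now look at our fly example. Nothing else exceeds background. We have no labeled neighbors to vouch for this fusion, and so no evidence yet that it does its job. Nor would I start moving the ligase onto candidate partners, because we have not given any of them a working test.

Do the ordinary things. Use an antibody to see whether the full-length fusion is expressed. Check that the ligase is active under your culture conditions. Make sure the cells are getting enough biotin. Fix what you find, repeat the small blot, and hold off on the large batch until you see labeling above the control.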